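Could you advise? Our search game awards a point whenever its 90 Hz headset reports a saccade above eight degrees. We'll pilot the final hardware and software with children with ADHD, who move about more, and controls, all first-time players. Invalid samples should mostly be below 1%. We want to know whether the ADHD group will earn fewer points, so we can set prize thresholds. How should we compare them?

Most people would ask about unequal practice, but everyone is new to the game. What catches my eye is a score that depends on recording quality as well as behaviour, which can make a poorly measured group seem to behave differently. Tracking gaps probably shrink measured saccades. For a claim about eyes, you would therefore include percent invalid samples as a continuous covariate, even with small losses caused by ADHD itself.

Your question, though, concerns points awarded by this very equipment. A point missed through a dropout costs the child just as much as one missed through a small saccade. Loss may well contribute, but the difference in earnings is real either way.

Compare the raw totals as usual. Take one total per child over equal playing time, report the difference in means with its confidence interval, and set the thresholds from the two distributions.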